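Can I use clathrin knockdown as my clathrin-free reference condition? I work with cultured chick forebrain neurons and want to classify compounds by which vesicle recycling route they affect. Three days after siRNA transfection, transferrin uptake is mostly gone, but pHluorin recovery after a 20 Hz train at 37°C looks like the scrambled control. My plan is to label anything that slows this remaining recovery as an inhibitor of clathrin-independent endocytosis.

Not yet, because that recovery may be running on leftover clathrin. Transferrin uptake gives out early. Mouse synapses can retrieve vesicles almost normally on a quarter of their clathrin, with uptake already crippled, and then slow severalfold at around an eighth. Neither warmth nor hard stimulation can be trusted to bypass the requirement. You could end up mislabeling inhibitors of the clathrin route.

First, push the knockdown to 90% or beyond, collecting daily once you pass about 70%. At each point, subtract background from clathrin staining and divide transfected cells by untransfected neighbors. Run both assays alongside, scoring recovery as the initial slope of (F − baseline)/(peak − baseline). Then graph each assay against the clathrin actually left.

If recovery crashes, confirm that siRNA-resistant clathrin restores it and that external acid quenches the stranded signal. If it persists, say only that it withstands your deepest knockdown. The literature is divided, and those fractions come from one mouse preparation, so use your graph to check them in chick cells before screening.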